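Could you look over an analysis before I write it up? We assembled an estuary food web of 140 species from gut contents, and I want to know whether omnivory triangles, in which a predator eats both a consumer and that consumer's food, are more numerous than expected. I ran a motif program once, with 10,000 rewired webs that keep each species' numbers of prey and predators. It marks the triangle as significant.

Repeat the analysis before writing. Each rewired web usually descends from the one before, so even 10,000 can cover too little ground and overstate significance. Use four or more seeds, save every web's counts, and compare the histograms, means, spreads and verdicts. If they differ, add swaps before and between samples. If they still differ, call the result unresolved.

Also check whether the program tests concentration, meaning triangles divided by all connected three-species subgraphs. Rewiring changes that total, which can even reverse the verdict. Your question concerns counts, so test those and show concentration alongside.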